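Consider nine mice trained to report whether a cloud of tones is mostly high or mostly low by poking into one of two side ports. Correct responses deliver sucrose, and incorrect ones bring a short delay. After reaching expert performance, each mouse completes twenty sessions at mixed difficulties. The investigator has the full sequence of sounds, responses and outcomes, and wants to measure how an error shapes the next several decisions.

Most analysts would begin by fitting all trials with logit P(right) = session bias + stimulus terms + Σ(a_k·win_k + b_k·err_k). Here win_k and err_k code rewarded and unrewarded choices k trials back as +1 for right, −1 for left and zero otherwise, over about seven lags.

This fit can give the wrong sign. A disengaged mouse keeps visiting one port, contributing a disproportionate share of errors, so b_k can be positive even when engaged mice switch. The signatures are positive error weights that hardly fade with lag and repetition that strengthens with successive errors.

The primary analysis should therefore separate states with a GLM-HMM, a hidden Markov model of logistic choice rules. Supply stimulus and bias inputs, use several initialisations, and compare one to four states on held-out sessions. Engaged states have steep psychometric curves. Assign trials at posterior probability above 0.8 and refit by state, retaining the original lags.

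Evidence for reversal is narrow, and excluding repetitive runs can itself produce switching. Test the result against identically analysed simulations with state changes but no history effects.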